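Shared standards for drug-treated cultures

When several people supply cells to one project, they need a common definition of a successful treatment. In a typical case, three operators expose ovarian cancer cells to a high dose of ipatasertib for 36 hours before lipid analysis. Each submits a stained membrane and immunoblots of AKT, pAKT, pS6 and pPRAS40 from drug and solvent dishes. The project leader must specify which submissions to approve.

Approval should depend on reduced signaling downstream of AKT. Normalize each band to its lane's total protein stain, divide by the solvent value, and approve evenly loaded blots showing lower pS6 and pPRAS40.

Constant total AKT seems a sensible extra safeguard, but ATP-competitive inhibitors, the class to which ipatasertib belongs, can diminish the protein over many hours. That requirement would risk rejecting effective treatments. Permit the loss without requiring it, since it is not universal. Although pAKT generally rises, it sometimes falls, so specify its direction only after piloting these conditions.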